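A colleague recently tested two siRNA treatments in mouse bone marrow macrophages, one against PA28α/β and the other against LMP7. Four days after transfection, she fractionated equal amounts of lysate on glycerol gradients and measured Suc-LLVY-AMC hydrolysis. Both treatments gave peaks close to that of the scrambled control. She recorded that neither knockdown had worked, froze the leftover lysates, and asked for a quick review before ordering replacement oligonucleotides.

The order should wait, because successful knockdowns could have produced these same traces. Macrophage gradient activity can depend very little on PA28. One untested explanation is that 19S caps keep the dominant particles active. Cells short of LMP7, meanwhile, build cores with standard β5, which also hydrolyzes this peptide. Whether the net signal goes down, stays level or goes up is disputed, and the source of the dispute is unknown.

The decisive step is to immunoblot all three leftover lysates for both PA28β and LMP7, comparing loading-corrected bands with the scrambled sample. A clearly diminished band demonstrates depletion despite the ordinary peak. Adding a PA28α antibody would catch selective loss of that subunit.

The PA28 evidence is narrow and experience differs between laboratories, so she should also verify the assay herself. Replicate gradients from wild-type, PA28-null and LMP7-null macrophages will show whether her summed peak shifts, and in which direction. Even then, a brief, partial knockdown may not mimic a knockout. She should reconsider the siRNAs only if their target proteins persist on the blots.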